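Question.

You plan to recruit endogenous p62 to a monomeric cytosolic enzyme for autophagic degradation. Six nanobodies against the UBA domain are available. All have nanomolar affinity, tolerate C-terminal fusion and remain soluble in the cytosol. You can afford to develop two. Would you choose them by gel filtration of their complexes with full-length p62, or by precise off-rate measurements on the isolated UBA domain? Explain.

Model answer. Intracellular misfolding is a common worry with antibody fragments, but all six stay soluble and it gives no basis for choosing.

What matters is that the recruited protein works as an assembly, while one of the assays examines only a piece of it. A binder can grip a piece very well and yet dismantle the whole, even from outside the polymerizing region. Measurements on the fragment cannot reveal this.

Here the assembly concentrates LC3-interacting motifs, which capture requires. A monomeric enzyme cannot cluster receptors to make up for its loss. Selecting on off-rate could therefore deliver a tight but ineffective recruiter, and the enzyme might wrongly be declared undegradable.

Choose gel filtration. One UBA nanobody is known to disrupt p62 oligomers despite an intact PB1 domain, and its degrader works on densely assembled cargo while failing on soluble cargo. Because the mechanism is unknown, the epitope cannot predict how these six will behave.

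Mark the two extremes with wild-type p62 and K7A/D69A. Add each candidate in excess over subunits, with free binder well above its dissociation constant, and analyse all fractions on gels. Reject those that move full-length p62 later, towards the mutant. Favour two that co-elute with p62 in the void, confirm by negative-stain microscopy that oligomers remain, and test their degraders against a direct p62 fusion to the targeting module.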